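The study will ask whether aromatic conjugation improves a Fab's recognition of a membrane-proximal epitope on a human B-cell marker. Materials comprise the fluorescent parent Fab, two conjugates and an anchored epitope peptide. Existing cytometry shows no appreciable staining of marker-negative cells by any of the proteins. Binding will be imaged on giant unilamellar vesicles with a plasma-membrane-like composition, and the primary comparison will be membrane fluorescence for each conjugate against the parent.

The primary comparison will proceed only after epitope-free vesicles read at background. Otherwise, direct association of the aromatic groups with lipid could be counted as improved recognition. Cholesterol promotes that association despite tightening the bilayer. Negative cytometry offers no assurance, since cells are probably protected by surface carbohydrates that vesicles lack. We will substitute a PEG layer.

The outcome will be equatorial membrane intensity divided by background, measured on no fewer than 20 vesicles per condition. A value of 1 denotes undetectable binding.

Stage one will set the formulation. DSPE-PEG2000 will be included at 0, 1, 2, 3, 4 and 5 mol%, with the remainder split 2:2:1 among POPC, cholesterol and sphingomyelin. Lipid dye will displace a small amount of POPC. These peptide-free vesicles will receive 250 nM protein for 15 minutes. We will select the lowest PEG fraction at which the more adhesive conjugate falls to the parent's baseline. We anticipate 2–3 mol%, and will recalibrate after any change of composition.

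Stage two will introduce the target. Peptide will be combined with lipids in organic solvent at one molecule per 250 lipids, followed by electroformation. Matched coated vesicles will contain either no peptide or a variant with essential binding residues replaced by alanine.

Stage three will test all three proteins on all three preparations. A gain over the parent will count as improved recognition only if signal is restricted to the intact epitope. That specificity will be verified on marker-positive and marker-negative cells.

Epitope-bearing POPC vesicles, separately titrated and expected to need about 5 mol% PEG-lipid, will serve as the positive control. If the parent binds these but not the cholesterol-rich vesicles, we will not infer failed reconstitution from that alone, because a thick, rigid membrane may limit epitope access.

The starting values rest on one Fab with two aromatic modifications. Agreement with cells will therefore be checked directly, and will establish neither equal affinities nor the glycocalyx mechanism. Uncoated, peptide-free readings will be reported separately as intrinsic lipid binding.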